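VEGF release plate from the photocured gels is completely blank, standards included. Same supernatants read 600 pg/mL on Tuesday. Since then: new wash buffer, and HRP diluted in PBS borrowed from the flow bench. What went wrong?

My bet is sodium azide in the borrowed PBS. Flow buffers often contain it, and it inhibits HRP, which would blank standards and samples alike. Check the label or ask its owner, then dilute fresh conjugate in the kit's recommended diluent. With the standards blank too, this plate says nothing against your gels.

The new wash buffer is the next suspect, if it contains azide or was made at the wrong strength or pH. Remake it as PBS with 0.05% Tween 20. Otherwise, consider an omitted detection antibody or failed conjugate or substrate.

For a quick check, dilute conjugate to working strength in the borrowed PBS, the new wash buffer and known good diluent. Leave for 20 minutes, then add 10 µL of each to 100 µL TMB. A buffer giving much less blue than the control is your culprit. If all stay clear, try fresh TMB, then fresh conjugate. If all turn blue, suspect a missed step or the antibodies. Run one strip of standards with fresh buffers before using more sample.

If you haven't added stop solution and the wells are still wet, try washing with good buffer and repeating the HRP and TMB steps. Treat rescued values as provisional and rerun for final numbers, including one of Tuesday's supernatants as a control.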